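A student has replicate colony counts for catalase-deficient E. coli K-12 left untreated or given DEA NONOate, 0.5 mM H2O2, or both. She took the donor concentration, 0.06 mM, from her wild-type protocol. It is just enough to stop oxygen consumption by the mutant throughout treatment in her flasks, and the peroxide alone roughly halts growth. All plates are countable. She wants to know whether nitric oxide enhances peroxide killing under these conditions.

Calculate I = log10[S(both) / (S(donor) × S(H2O2))] directly from the existing counts, taking each S relative to the untreated culture.

To derive this, suppose the untreated sample yields N colonies after correction for dilution. Donor alone leaves Na, and peroxide alone leaves Nb. If they act independently, their combination leaves Nab. Dividing the observed combined count by Nab measures the departure from independence, and taking its logarithm gives I. Negative values mean sensitization, and positive values mean protection. Compute I separately for each independent culture, then obtain the mean and confidence interval.

A borrowed donor dose can mislead when it was set high to inhibit wild-type catalase. In a mutant lacking the enzyme, that surplus nitric oxide can protect enough to conceal sensitization caused by respiratory blockade. Here, however, the dose is already just sufficient to stop respiration, and the peroxide is roughly bacteriostatic. There is no large surplus to remove, so the ordinary four-treatment analysis answers her question. An interval below zero establishes enhanced killing without catalase under these conditions.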